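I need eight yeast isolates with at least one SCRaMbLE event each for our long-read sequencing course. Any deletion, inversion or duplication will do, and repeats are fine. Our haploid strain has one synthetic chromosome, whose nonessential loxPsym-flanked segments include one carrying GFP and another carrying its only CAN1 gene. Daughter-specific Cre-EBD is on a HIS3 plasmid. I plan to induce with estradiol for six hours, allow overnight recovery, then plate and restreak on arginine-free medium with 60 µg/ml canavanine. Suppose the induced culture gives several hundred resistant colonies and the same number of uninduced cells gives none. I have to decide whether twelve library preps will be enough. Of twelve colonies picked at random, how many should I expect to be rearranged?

Canavanine enters through the Can1 permease, so a haploid cell that deletes its only CAN1 copy should become resistant. Here that gene sits between loxPsym sites, and its deletion is itself a qualifying event. On that logic, all twelve colonies should be rearranged.

Were the class to find mostly unrearranged genomes, my first suspect would be ordinary CAN1 point mutations, which give the same resistance. But those should arise about equally with or without estradiol, and the same number of uninduced cells gave no colonies against several hundred. That puts the likely background at around one percent or less. An early mutant could have expanded in the induced flask alone, but producing hundreds of descendants during this short experiment would require an unusually lucky event. Cre-mediated deletion explains the difference much more easily.

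Sensitive cells surviving on the plate are also an unlikely source of error, since the medium lacks competing arginine, the dose is standard and the colonies are restreaked. Leftover permease could kill some fresh deletants despite overnight recovery, but that would lower the colony count without making the survivors false. Losing the whole synthetic chromosome would remove essential genes, so a haploid cannot escape that way.

Recovery will produce some siblings, and many independent isolates may carry the same simple deletion. Neither matters, because repeats are acceptable. Colonies may also stay green, since the GFP segment need not recombine when CAN1 does, so fluorescence would be a poor reason to reject one. Residual Cre activity should be low without estradiol, and it cannot restore a segment that has been lost. Long reads spanning the new junction should make the deletion easy to recognise.

I expect twelve of twelve to be rearranged, occasionally eleven, and I would go ahead with twelve preps from the restreaked colonies without further screening. I am very confident that this will supply the eight isolates the course needs.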